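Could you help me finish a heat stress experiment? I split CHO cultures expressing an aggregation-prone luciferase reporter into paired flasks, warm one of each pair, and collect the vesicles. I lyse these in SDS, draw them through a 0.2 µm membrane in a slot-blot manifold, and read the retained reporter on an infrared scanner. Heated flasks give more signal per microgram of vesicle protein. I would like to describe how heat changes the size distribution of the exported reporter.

Your membrane mainly reports large, SDS-resistant aggregates. Small oligomers pass through, so the fainter sample could contain more of them. SDD-AGE would also resolve them poorly. Stabilize the assemblies with glutaraldehyde while the vesicles are still intact.

1. Resuspend fresh vesicles in PBS without Tris or detergent. Match reporter content by ordinary immunoblot, since total protein can be a poor guide.
2. Prepare vesicles and lysate from cells whose reporter you have verified to be entirely soluble. Do not assume that unheated cells qualify. Such vesicles can smear after cross-linking although their lysate does not, and without them you could mistake packaging for aggregation.
3. Titrate around the dose below, which has little validation across proteins. Choose one that shows oligomers in test samples but none in the soluble lysate.
4. Combine 10 µL of each sample with 5 µL of fresh 0.015% glutaraldehyde, for a final 0.005%. Hold at 37°C for 15 minutes.
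5. Treat sonicated vesicles and 10 µg of each donor lysate likewise. Bands that survive sonication argue against a confinement artifact. Donor lysates provide context, but they can match even when vesicles differ.
6. Quench with 1 µL of 1 M Tris-HCl, pH 8.
7. Denature in SDS sample buffer and run a 4–12% Bis-Tris gel, including untreated aliquots as loading checks.
8. Wet-transfer to PVDF without trimming the top. Probe for luciferase and a vesicle marker.
9. Divide each band's apparent mass by the monomer's to estimate subunit number. Calculate the proportions of monomer, discrete oligomers, and larger material, then compare within each flask pair across independent repeats.

Report a relative shift. Incomplete linking makes assemblies look smaller, and bound chaperones can move bands. Long SDS-resistant polymers will remain unresolved, so use SDD-AGE for those. If you later compare the vesicles' biological activity, count particles too.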